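# Comparing mouse and human telomere lengths on gels

When comparing a short-telomere mouse line with human cells, it is usual to read matching terminal restriction fragment (TRF) lengths as matching telomeres. Yet mouse cells can match human cells on a gel while carrying much shorter repeat tracts, by very roughly 40%. They can also give weaker telomeric FISH signals.

With HinfI, mean mouse TRF length can exceed the sequenced median repeat length by roughly 10 kb, while the human gap can be about half that. The mouse gap can occur in C57BL/6-derived wild-type and Rtel1-mutant fibroblasts, and in mutant blood and tail. The misleading match and the human gap are known from a single pair of lines: immortalized Rtel1-mutant mouse fibroblasts and engineered, telomerase-positive human fibroblasts. Whether these sizes hold for other enzymes, strains or unmodified human fibroblasts isn't established.

The likely reason is that some mouse subtelomeres have few HinfI sites, leaving long stretches of nontelomeric DNA on the fragments. Gels missing short fragments, sequencing favoring them, and means exceeding medians could also contribute. Whatever the cause, gels remain suitable for following substantial shortening within a line, but matching TRFs do not establish matching repeats.

When you need the repeat length of a short-telomere line, measure it directly by long-read sequencing with NanoTelSeq. It gives shorter lengths than gels and detects very short telomeres that pulsed-field gels miss, although its accuracy against known-length standards isn't established. Allow 10–20 µg of high-molecular-weight DNA, or 1–10 µg per multiplexed sample. To limit truncation bias, sort reads from longest to shortest and keep those longer than the running median telomere length plus 100 nucleotides.

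To gauge the bias in your own gels, start with a regression.

1. Run equal amounts of HinfI-digested mouse DNA, spanning long to short telomeres, on one pulsed-field gel.
2. Regress mean TRF length on denatured telomeric signal. The relationship is linear, and its intercept at zero signal estimates the offset. Expect roughly 10–15 kb in these mouse fibroblasts.
3. Repeat the gel, and check the shortest sample on a constant-field gel. Distrust the estimate if the intercept varies widely or many short fragments were missed.

An intercept near zero calls for little correction. If a stable intercept is substantial but well below your sample's mean TRF length, subtracting it is the first thing to try, though subtraction isn't validated as a measure of repeat length and can overcorrect short telomeres to nearly zero.

If the intercept is unstable or approaches the TRF length, if many fragments are missed, or if you intend to claim that a mouse line has human-length telomeres, sequence the samples instead of subtracting.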